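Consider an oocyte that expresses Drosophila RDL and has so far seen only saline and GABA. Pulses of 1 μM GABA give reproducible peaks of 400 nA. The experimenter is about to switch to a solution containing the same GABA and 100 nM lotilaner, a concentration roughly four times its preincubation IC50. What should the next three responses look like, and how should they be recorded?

A channel's first response to an allosteric antagonist can be opposite in direction to its later responses. When lotilaner and low GABA reach unexposed RDL together, the first peak rises to about 130% of control. This oocyte should therefore give roughly 520 nA, decaying faster than usual but remaining slightly above the control trace at 30 seconds. The next two peaks should lie near 70%, or 280 nA.

Reasoning from slow binding alone would predict an unchanged first peak followed by a steady decline. Reasoning from the IC50 would predict that a third or less of the current remains. Both miss the rise, and the second also exaggerates early block.

To measure onset, first obtain a GABA concentration-response curve and select EC10 or below, which limits desensitization and leaves room for potentiation. Use a cell that has never encountered the drug. Establish a baseline with five 30-second pulses at one-minute intervals, then apply drug and GABA simultaneously for two to five pulses on that schedule.

For both the peak and the end of each pulse, compute 100 × test current / corresponding current in the final control pulse. Report every pulse individually. In this example, averaging 520 and 280 nA returns 400 nA and suggests that the drug does nothing.

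Repeat in fresh cells with an open-channel blocker such as fipronil, which should inhibit during the first pulse, and with the inactive enantiomer, which should remain within about 10% of control. Verify chiral purity, because traces of active drug matter at high doses. Determine potency in other cells, preincubating for about 75 seconds per concentration and testing near the GABA EC50.

The drug might occupy a potentiating position before moving to a site that stabilizes the closed channel, but this is untested. Evidence for the overshoot itself is confined to these conditions. Test for it with other drugs, receptors or GABA levels, do not expect it after preincubation, and do not infer it in treated parasites.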